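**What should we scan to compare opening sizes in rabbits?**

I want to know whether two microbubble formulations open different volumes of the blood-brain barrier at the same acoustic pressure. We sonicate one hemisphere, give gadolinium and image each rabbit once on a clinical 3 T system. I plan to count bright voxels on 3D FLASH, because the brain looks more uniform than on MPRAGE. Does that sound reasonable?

**Best answer**

Dropping MPRAGE removes distracting tissue contrast, but your count will still include vessels full of gadolinium. You also need to suppress flowing blood.

Segment on a T1-weighted 3D turbo spin echo with variable flip angles (T1-SPACE), setting TR to roughly 700 ms and TE to roughly 6.4 ms. Contrast agent lodged in tissue keeps its signal, whereas circulating agent largely goes dark.

Not every group finds an advantage, so try both sequences in rabbits before committing. Verify that large vessels look black and that the untreated hemisphere has no comparable patches.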